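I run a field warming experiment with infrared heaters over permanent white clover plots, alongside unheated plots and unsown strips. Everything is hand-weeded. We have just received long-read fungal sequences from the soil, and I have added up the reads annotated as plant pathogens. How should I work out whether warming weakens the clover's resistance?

Permanent, hand-weeded plots often retain moss, and one moss parasite could drive your pathogen total. Absence from unsown strips would not exclude that, because their microclimate differs.

Rank taxa by their warmed-minus-unheated difference in mean read share, and verify the leaders' identities and hosts. Refit without the dominant taxon and other plants' specialists, reporting both estimates. Investigate resistance only if plausible clover pathogens respond, including the dominant taxon if it qualifies. The moss explanation is little tested, so check it by sequencing moss and clover separately.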